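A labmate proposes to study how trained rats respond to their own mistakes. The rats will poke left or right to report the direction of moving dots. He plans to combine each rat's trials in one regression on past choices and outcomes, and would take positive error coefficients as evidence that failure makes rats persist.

That inference needs checking. In wheel-turning mice, pooled fits show error repetition, probably from disengaged side bias, while engaged trials on random sequences lean toward switching. Rats may or may not match.

He should infer engagement per trial, for instance with a hidden Markov model of logistic choices (a GLM-HMM), identify engaged states by steep psychometric curves, and report each state's error weights beside the pooled ones. He should withhold the persistence claim meanwhile, and claim switching only if it exceeds that in identically analysed simulations with changing states but no history effects.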